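A detector responds to one small feature, and variants without it go unreported. Take the bovine enzyme used to find galactose at the tips of sugar chains. It works on ordinary standards, yet fails on zebrafish chains that end in two linked galactoses, so those tips are scored as lacking it.

Or take antithrombin, used to reveal a sulfate modification on cell surfaces. It binds only some of the structures carrying that modification, so cells can lose all binding and keep most of the sulfate in question. Both times, a subset is mistaken for the whole.

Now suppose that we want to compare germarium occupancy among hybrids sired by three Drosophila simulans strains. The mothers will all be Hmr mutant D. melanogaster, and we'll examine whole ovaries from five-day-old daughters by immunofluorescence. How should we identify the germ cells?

These cells can make two variants of any marker, and a probe blind to one will undercount. The obvious marker is Vasa, and the simulans version is our double galactose: miss it, and we exaggerate germ cell loss.

The popular DSHB rat monoclonal does miss it, binding only melanogaster Vasa. Having both genes is no protection, because in the cross that has been examined, only simulans Vasa is detectable from germarium through stage 3. So choose a polyclonal, prove that it stains both species' germaria, and score with it. Co-stain each cross with the monoclonal to learn whether it would have missed them there too.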